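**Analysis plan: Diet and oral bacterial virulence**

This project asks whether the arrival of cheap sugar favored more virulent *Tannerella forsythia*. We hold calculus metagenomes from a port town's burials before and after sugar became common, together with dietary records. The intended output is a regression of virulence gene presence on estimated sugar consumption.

Species assignment will precede regression. *Candidatus* Tannerella abscondita, frequent in archaeological calculus, maps to *T. forsythia* but lacks prtH and forsylisin. A changing balance of the two could therefore masquerade as diet-driven gene acquisition.

We will assemble and bin each metagenome de novo, retaining bins with at least 50% completeness and under 10% contamination. These will be clustered with genomes from the whole genus at 95% average nucleotide identity and checked against marker phylogenies. Only then will we select references and fit the regression within each species, confirming gene absences with reads.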